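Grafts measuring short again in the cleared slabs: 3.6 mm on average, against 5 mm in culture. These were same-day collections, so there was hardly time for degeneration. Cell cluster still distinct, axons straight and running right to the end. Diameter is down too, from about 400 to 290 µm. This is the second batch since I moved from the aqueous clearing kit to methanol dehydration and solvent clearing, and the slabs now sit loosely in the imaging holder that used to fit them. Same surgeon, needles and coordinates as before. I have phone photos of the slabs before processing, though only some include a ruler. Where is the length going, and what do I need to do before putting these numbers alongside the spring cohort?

The length is almost certainly going into shrinkage from dehydration and solvent clearing. Length and diameter are both about 72% of their culture values, and the slabs themselves have shrunk. Compression during delivery would give me thicker or buckled grafts, and truncation wouldn't narrow them.

To confirm it, I'll measure the same landmarks before and after clearing in the slabs photographed with a ruler, both along and across the graft. Ratios near 0.72 would account for the whole shortfall. The other photos may be usable if they show a dish or holder of known size in the same plane.

Then I'll divide each graft length by its own slab's factor, using the batch mean where there's no scale and flagging those as estimates. The factor has to come from host tissue, since using the grafts would be circular. The spring cohort needs its own correction, because aqueous clearing can also change tissue size. If I can't recover that, I'll run a few spare slabs through each protocol, or report the cohorts separately.

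I'll show raw and corrected values with the clearing method stated, and from now on photograph every slab beside a ruler before and after processing.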